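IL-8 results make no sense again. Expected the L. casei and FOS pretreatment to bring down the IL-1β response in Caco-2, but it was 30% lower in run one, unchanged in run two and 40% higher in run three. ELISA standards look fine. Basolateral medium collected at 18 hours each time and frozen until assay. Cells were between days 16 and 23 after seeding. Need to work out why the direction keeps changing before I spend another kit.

My best bet is a different effective bacterial dose each run. Over 18 hours, small differences in inoculum or growth phase could turn protection into acid stress. I'll standardise on washed, early stationary cultures, start at 10⁷ cfu/mL, plate to confirm, and pretreat for three hours before rinsing and adding IL-1β in antibiotic medium.

Next is cell age, since the IL-1β response changes as Caco-2 differentiate. I'll use day 21 only, within a narrow passage range. Third is a noisy IL-1β control, which would swing every percentage, so I'll use single-use aliquots and four inserts per group.

First, I'll compare the raw pg/mL across runs, alongside cell age and any notes on OD or yellow medium. If the IL-1β-only values moved while treated values held, that points to the cells or cytokine. The reverse points to the bacteria. Two or three strips would cover rerunning leftover samples together, diluted to mid-curve, to exclude plate effects.

Then I'll run one plate with 10⁶, 10⁷ and 10⁸ cfu/mL, with and without FOS, including untreated, IL-1β-only and bacteria-only wells. I'll check apical pH and TEER, and freeze aliquots, only opening a kit if the monolayers look healthy. If I leave live bacteria on overnight instead, I'll add 10⁴ and 10⁵, since they multiply in the well and a heavy inoculum can hide an oligosaccharide's benefit, though that may not hold for FOS or IL-8.

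If it still flips, I'll try neutralised, filtered culture supernatant. Three runs averaging roughly zero could also simply mean there's no effect.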